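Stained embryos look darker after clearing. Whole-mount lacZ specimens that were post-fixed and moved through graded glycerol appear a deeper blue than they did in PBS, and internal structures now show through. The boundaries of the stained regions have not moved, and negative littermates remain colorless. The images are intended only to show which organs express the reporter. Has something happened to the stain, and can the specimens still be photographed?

Nothing has gone wrong with the stain, and the specimens can be photographed. Glycerol reduces light scattering, so blue product that was veiled by milky tissue in PBS looks more saturated, and deeper structures become visible. The X-gal precipitate is insoluble and stable in glycerol. Unchanged boundaries and colorless negative littermates are just what successful clearing should give.

Let the embryos equilibrate fully in the final solution, usually about 80% glycerol, until they sink and no swirls appear around them. Photograph them completely submerged in that same solution to avoid glare, using a glass dish over a white background. Diffuse light from both sides usually works well, with a little transmitted light for internal organs. Set the white balance on the background, adjust the exposure so that the darkest regions retain detail, and take a negative littermate at the same settings. If an embryo rolls, a small well cut in an agarose bed will hold it.

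Because overlapping organs now show through one another, take lateral, dorsal and ventral views before assigning the signal. Where the source is still ambiguous, dissect out the organ or section the specimen. If a surface domain was easier to see before clearing, stepping the embryo back into PBS will restore its opacity.

State in the legend that the specimens were cleared in glycerol, and use similarly cleared embryos for panels shown side by side. Afterward, they will keep well in glycerol at 4°C in the dark.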